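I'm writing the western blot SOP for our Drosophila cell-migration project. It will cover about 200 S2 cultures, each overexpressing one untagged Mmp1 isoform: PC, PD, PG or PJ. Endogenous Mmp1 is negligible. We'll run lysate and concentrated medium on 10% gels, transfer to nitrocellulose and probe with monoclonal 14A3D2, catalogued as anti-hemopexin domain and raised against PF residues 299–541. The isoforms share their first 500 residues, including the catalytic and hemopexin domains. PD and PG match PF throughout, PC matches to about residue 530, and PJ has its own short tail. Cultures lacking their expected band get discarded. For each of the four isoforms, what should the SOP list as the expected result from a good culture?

A missing band will send a culture to the bin, so we need to know that a good culture of each isoform can produce one. The method itself is ordinary. Proteins of roughly 60 kDa resolve on a 10% gel and transfer well to nitrocellulose, and negligible endogenous Mmp1 means little risk of a false pass. Secretion, membrane attachment and processing can change where the protein appears and its size, but examining both lysate and medium covers its location.

Now consider what the antibody sees. A monoclonal binds one small site, called its epitope. The catalogue says hemopexin domain, and all four isoforms contain that domain, which makes four positives look assured. However, the immunising fragment ran from residue 299 to 541, and the shared sequence stops at 500. The label may simply describe that fragment, and nothing you have given shows that the epitope was mapped.

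Follow this through for each isoform. PD and PG match PF throughout, so they contain the site wherever it lies. PC lacks about the last eleven residues of the fragment, and PJ differs over about the last forty-one. Most of the fragment is shared, which favours detection, but length is only a rough guide. Exposed tails can be good antibody targets, especially on a denaturing blot.

If the epitope lies in that tail, every good PJ culture, and possibly every PC culture, could look blank. Repeating the blot would only repeat the mistake. An antibody against the shared catalytic domain avoids this dependence.

For PD and PG, list a band near the predicted size in lysate or medium, which I expect confidently. For PC and PJ, write “14A3D2 detection unverified; a good culture may show no band.” Both may well be detected, but the risk is real and greater for PJ. Score those two with a catalytic-domain Mmp1 antibody, and discard them only if that band is missing from both fractions.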